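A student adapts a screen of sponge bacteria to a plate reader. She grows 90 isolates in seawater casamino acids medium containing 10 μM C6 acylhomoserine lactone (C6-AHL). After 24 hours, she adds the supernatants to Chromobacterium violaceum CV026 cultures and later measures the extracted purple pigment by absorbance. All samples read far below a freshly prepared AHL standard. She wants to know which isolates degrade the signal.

These readings arise because CV026 makes pigment in response to AHL, so anything that removes the signal or hinders the response lowers absorbance.

**1. Do her readings identify any degraders?**

They do not. Seawater casamino acids medium can abolish the response without any cells, whether color is judged by eye or by instrument. Her fresh standard skipped the incubation, so it cannot reveal this. AHL incubated for 24 hours in sterile medium would.

**2. How should she repeat the screen?**

She should use the medium for growth only. After checking that AHL incubated in phosphate-buffered saline (PBS) still induces strong color, she should pellet each culture, wash it and resuspend it in its original volume of PBS with 10 μM C6-AHL. She then shakes it at 30°C for up to 24 hours and assays the supernatant.

**3. When is a low reading convincing?**

The identically incubated cell-free AHL control must give strong pigment, and the final pH must be below 7.5. Boiled cells help expose adsorption or heat-stable activity, and mass spectrometry confirms depletion.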